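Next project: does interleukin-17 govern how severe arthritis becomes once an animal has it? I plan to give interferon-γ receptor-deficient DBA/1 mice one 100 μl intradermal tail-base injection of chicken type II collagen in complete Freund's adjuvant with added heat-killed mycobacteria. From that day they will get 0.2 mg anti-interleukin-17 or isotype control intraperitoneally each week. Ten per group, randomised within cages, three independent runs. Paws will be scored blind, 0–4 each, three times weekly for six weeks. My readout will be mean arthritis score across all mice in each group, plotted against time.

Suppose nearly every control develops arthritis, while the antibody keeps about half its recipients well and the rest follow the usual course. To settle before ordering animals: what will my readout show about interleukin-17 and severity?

A mean over all mice counts every healthy animal as zero, so it equals the fraction with arthritis multiplied by the mean score of those affected. It falls if either one falls.

Here the antibody halves the first and leaves the second alone. If arthritic mice reach, say, 10 out of 16, controls will average nearly 10 and treated mice about 5. The curves will separate convincingly and look like milder disease, even though every treated mouse that falls ill is as ill as a control. The readout would reflect reduced incidence and give no evidence that interleukin-17 governs severity.

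I should plot incidence separately, along with scores of affected mice aligned to onset, which would overlap. Even that comparison is imperfect, because dosing from immunisation selects which mice fall ill, and they may be the ones whose disease depends least on interleukin-17.

Change before ordering: immunise, wait for each mouse's first definite paw swelling, then randomise to antibody or isotype, balancing starting scores. Blinded scores from that day onward will test severity.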